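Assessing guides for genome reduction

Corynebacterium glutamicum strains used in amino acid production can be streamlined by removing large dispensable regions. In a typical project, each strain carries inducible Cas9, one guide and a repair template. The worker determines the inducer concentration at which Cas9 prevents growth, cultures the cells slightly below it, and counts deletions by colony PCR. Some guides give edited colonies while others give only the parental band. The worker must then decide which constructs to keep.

A guide should be tested with a pulse before it is discarded. Induction mild enough for continuous growth may leave weaker guides short of Cas9, whereas a much higher dose can be survivable for a short time. Expose an uninduced culture to about five times the growth-arresting concentration for one doubling time, staying within the Cas9-free parent's tolerance. Recover the cells on inducer-free agar. Because the benefit is not established across species, measure survival and confirmed deletions at several doses beside uninduced and mildly induced controls. Expect no gain if the promoter is already saturated or repair is limiting.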